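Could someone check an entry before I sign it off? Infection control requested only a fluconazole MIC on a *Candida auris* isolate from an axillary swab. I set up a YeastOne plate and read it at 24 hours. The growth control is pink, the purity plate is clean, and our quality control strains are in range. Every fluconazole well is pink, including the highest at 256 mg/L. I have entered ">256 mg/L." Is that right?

**Best answer:** Yes, your entry is right.

An unbroken pink row does need a second look when the drug is caspofungin. Wild-type *C. auris* can be inhibited by that drug while still metabolizing enough to change the dye at every concentration, probably through the same effect that causes paradoxical pink wells at high doses. Such a row is read from the well bottoms, at about half the growth of the control.

Your row contains fluconazole, so that exception does not apply. Use the normal endpoint, which is the first purple or blue well. Your controls are acceptable and no well reaches that endpoint, so the MIC lies above the highest concentration tested. Report **fluconazole >256 mg/L**, which is resistant by the tentative CDC breakpoint and is common in this species.

Do not lower the number because some cell buttons look smaller than others. Reading fluconazole by growth on this plate can make a sizeable minority of resistant isolates look susceptible. The fluconazole result also tells infection control nothing about echinocandin susceptibility, which would need its own readings.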